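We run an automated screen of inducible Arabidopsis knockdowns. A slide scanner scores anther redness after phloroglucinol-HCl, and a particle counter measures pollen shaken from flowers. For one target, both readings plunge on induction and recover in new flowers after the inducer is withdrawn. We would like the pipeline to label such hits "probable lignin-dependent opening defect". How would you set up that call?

Label them "low release, cause undetermined", because neither instrument measures opening. Redness mainly reflects coniferaldehyde residues and can vanish from lignified anthers that split normally while their pollen aborts. Joint recovery, like complementation, cannot show that one trait causes the other.

For each hit, examine stage 11–13 sections and Alexander-stained whole anthers from at least three induced plants and three treated wild-type controls. Call an opening defect only when pollen sits inside anthers that open late or never. Call abortion when opening is timely and the grains are green and collapsed.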